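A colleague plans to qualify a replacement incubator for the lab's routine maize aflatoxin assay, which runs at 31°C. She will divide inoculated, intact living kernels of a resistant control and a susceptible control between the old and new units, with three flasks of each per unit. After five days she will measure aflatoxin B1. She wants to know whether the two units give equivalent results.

Running the usual controls side by side is what nearly anyone would do first, and here it is right. Extra flasks at 35°C matter when selecting maize for hot regions, since kernels resistant at 31°C can lose that protection, a failure so far demonstrated for only one accession and isolate. She, however, is comparing equipment at 31°C, and no line's suitability for heat depends on her answer.

She should proceed as written and accept the new unit if it holds temperature and both controls agree between units within the lab's usual tolerance.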